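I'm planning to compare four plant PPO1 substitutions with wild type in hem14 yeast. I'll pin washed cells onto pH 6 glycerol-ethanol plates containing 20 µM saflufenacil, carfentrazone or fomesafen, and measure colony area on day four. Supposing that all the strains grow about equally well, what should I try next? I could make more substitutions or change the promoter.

Before recloning, notice that one protocol is serving three distinct compounds. A real effect can disappear when the common setting lies far from what a particular candidate needs. In neuroscience, randomly sampling time points reveals a doughnut-shaped activity pattern in simple simulations of navigation cells, yet obscures it in recordings, where it emerges if the most active moments are chosen.

Your pH and dose could similarly conceal inhibition. With wild type unharmed, a resistant variant has no advantage to show, and you might discard it.

Next, tune the pH for each herbicide and raise the doses, as yeast can need several hundred times the enzyme IC50. Saflufenacil works at around 500 µM and pH 3, probably because acid aids its entry. Carfentrazone loses strength there, so start it at 100 µM and pH 6. Check twofold steps on wild type at both pH values until growth is almost gone, then retest your variants beside matching solvent plates. Fomesafen may fail even at 500 µM at either pH, despite its potency against the enzyme. If so, switch to enzyme or plant tests for it.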